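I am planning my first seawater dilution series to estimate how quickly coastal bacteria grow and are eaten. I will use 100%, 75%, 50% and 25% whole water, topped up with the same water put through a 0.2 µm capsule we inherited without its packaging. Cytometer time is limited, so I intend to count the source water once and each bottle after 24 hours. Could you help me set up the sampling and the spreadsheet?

Make room for starting counts, because your diluent will probably still hold about a tenth of the original prokaryotes. Multiplying the source count by the mixing ratio omits them, exaggerating growth most in dilute bottles and therefore exaggerating grazing too.

For planning, enter N₀ = N × [D + (1 − D) × f], with source count N, whole-water fraction D and passage fraction f. Use 0.1 for your unidentified membrane, allowing roughly 0.01 to 0.23. Your 25% bottle should then begin near a third of the source abundance.

That default is uncertain, so divide a filtrate count by the source count for each batch, using your actual capsule and volume. Set the threshold to include dim cells, and never subtract the filtrate as a blank.

Count every mixture immediately, then regress ln(Nₜ/N₀)/t on D using measured abundances. The intercept estimates growth, and the negative of the slope estimates grazing.

Also incubate filtrate alone. Its cells can multiply, and they are smaller and taxonomically different, so dilution changes the community as well.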